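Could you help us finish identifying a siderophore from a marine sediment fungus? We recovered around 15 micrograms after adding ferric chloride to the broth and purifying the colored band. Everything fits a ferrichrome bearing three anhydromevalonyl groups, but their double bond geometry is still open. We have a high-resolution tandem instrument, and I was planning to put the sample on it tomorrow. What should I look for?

Take the metal out first, since cis and trans are hard to tell apart from fragments of the ferric form. Treat some of your sample with 8-hydroxyquinoline, clean it up, and select the free ligand's [M+H]⁺ for fragmentation.

Trans chains reveal themselves through an intense peak 130.074 Da below the precursor, formed by ejecting internal hydroxyornithine without losing any acyl group. Cis chains mostly fall off one after another, in steps of 112.052 Da. Read the decimals, because cis also gives a faint acyl-plus-water loss of 130.063 Da. A clear pattern spares you chemical degradation.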